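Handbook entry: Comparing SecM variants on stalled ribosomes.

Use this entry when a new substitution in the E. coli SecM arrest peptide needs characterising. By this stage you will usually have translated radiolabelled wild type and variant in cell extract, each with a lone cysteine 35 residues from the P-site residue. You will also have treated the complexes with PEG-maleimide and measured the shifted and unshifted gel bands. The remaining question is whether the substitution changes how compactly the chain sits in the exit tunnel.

1. Give every construct its own scan, with single cysteines at 20, 25, 30, 35, 40 and 45 residues. Exposed cysteines plateau at construct-specific levels, and an extended chain can label about half as well as a compact one, so position 35 alone can reverse the answer.
2. Treat isolated complexes with 1 mM 5 kDa PEG-maleimide for two hours on ice, so that exposure is identical. Quench and precipitate peptidyl-tRNA.
3. Calculate background-corrected shifted/(shifted + unshifted), which cancels loading differences. Widen the scan if it lacks a floor or plateau.
4. Divide by the construct's own plateau and record the interval crossing one half. A crossing farther out means that more residues fit inside, indicating greater compaction.
5. Run compact and extended references, because tunnel geometry gives only a rough calibration.
6. Check that protected cysteines label after RNase release, to show that the ribosome was shielding them. Even then, expect perhaps only half to react.
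7. Assay arrest separately, because extended variants can still stall.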